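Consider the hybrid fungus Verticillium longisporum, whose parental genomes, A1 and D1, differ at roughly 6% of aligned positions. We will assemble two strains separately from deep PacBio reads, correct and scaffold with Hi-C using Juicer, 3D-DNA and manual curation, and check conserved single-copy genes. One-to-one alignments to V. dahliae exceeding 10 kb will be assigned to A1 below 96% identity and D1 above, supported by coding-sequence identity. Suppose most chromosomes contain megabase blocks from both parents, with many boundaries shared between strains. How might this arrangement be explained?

Let's ask what our tools assume. Juicer and 3D-DNA were developed largely on animal genomes represented by one copy of each locus, and they rely on reads mapping to the right place. We have two related copies, so could the software stitch them into false mosaics?

At 6% divergence, we get a difference about every 17 bases. That is roughly 600 in a 10 kb read and six to nine in a typical Hi-C read, ample to separate the parents. Long repeats or homogenised stretches could still cause occasional misjoins, as could the clustering of fungal centromeres in contact maps. But we would need errors on most chromosomes, recurring in two assemblies and surviving curation. Shared repeats could reproduce a few, but hardly the whole pattern, and reads spanning the boundaries let us check directly.

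Could the 96% cutoff mislabel the parents? D1 is close to V. dahliae, while A1 should sit near 94%. An unusually conserved or divergent segment might cross the line, but that would scarcely flip megabases of consecutive alignments with coding identity agreeing.

So we should read the mosaics as real products of rearrangement between the parental chromosomes after hybridisation, through translocations and recombination between corresponding A1 and D1 regions, which can occur mitotically. Shared boundaries most simply reflect exchanges in a common hybrid ancestor before the strains separated, while strain-specific ones probably arose later. Repeated breakage at the same repeats may explain a few matches, but common descent better explains many.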